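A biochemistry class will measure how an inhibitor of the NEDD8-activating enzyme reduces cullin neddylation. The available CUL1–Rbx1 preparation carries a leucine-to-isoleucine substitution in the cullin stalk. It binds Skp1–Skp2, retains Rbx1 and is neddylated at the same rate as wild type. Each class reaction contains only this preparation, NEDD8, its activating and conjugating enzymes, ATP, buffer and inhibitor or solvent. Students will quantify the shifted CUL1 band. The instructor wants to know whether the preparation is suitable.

Use the preparation as planned, on the strength of the existing checks.

Question 1: When would those checks be insufficient?

They would fall short if the instructor wanted to claim normal degradation of a target such as p27. A mild cullin substitution can spare assembly and neddylation while weakening the adaptor's binding to substrate. That claim would call for measuring adaptor–substrate binding with the variant present and testing whether cells carrying it respond to ligase depletion.

Question 2: Which detail removes that concern here?

The reactions contain neither an adaptor nor a degradation target, so there is no recruitment step to fail. The readout is attachment of NEDD8 to the cullin itself, which has already been compared directly with wild type.

Question 3: How should the class proceed?

Students should run an inhibitor dilution series with solvent and no-ATP controls, stopping the reactions while product still rises linearly. For each lane, they divide neddylated CUL1 by total CUL1, normalize to the solvent control, and plot the result against inhibitor concentration.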